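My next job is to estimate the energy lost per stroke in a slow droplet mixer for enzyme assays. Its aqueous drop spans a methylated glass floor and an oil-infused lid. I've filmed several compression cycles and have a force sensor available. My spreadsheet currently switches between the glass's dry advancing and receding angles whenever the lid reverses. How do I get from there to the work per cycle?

Replace that switching rule before integrating anything. Oil from the lid can reach the glass and build a pinning ridge. The lid's contact line then does almost all the travelling, while the glass angle varies continuously over about twice its dry span. Your spreadsheet would impose plateaus that aren't there and distort the force loop.

Read the angle θ and contact radius R from your film at each end, keeping the two stroke directions separate. Check for transfer with dyed oil, and see whether oil exposure broadens the angle range of a sessile drop as you cycle its volume.

Measure the cloaked tension γ by pendant drop. At each height, evaluate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), with signed principal curvature radii at the chosen plate. Verify it against the sensor. The area enclosed by the force–height loop is your loss per cycle.

Keep the lid uppermost, as this tends to increase hysteresis. The ridge is inferred from one slowly cycled system, so validate with your assay liquid and operating speed.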